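Staining a tissue section is meant to show how an implant meets the body. Slices of polyurea-crosslinked silica aerogel, a stiff porous implant material, survive cutting but readily leave ordinary adhesive slides during staining, possibly through poor contact. The hole can then be read as an implant that the body has absorbed.

Cultured intestinal glands are used to measure hormone release. In magnesium-free buffer they can quickly leave the dish, probably because their adhesion proteins need magnesium. Less hormone is then recovered from the attached cells, which inflates the percentage apparently secreted.

In both cases, something secure at the outset comes loose in a later liquid, and its absence passes for a result.

Exercise

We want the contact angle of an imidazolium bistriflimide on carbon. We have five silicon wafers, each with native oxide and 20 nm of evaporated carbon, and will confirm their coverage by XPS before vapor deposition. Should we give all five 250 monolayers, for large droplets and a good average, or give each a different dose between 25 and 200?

Solution

The carbon, like the implant slice or the glands, merely rests on a support, and will meet a new liquid after being approved. Should it move, some droplets would stand on silicon oxide. Their angles would probably shift toward the oxide's value, and five wafers could agree on the same wrong answer.

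Choose the different doses. An ionic liquid can lift thin evaporated carbon, whatever XPS showed earlier. With indium tin oxide underneath, 20 nm opens by about 200 monolayers, and by 100 with a short-chain triflate. For silicon this is only grounds for suspicion.

Deposit 25, 50, 100, 150 and 200 monolayers, then search between droplets by SEM at 20,000–100,000× for holes and retracted edges. A smooth wafer has no telltale grains, so check doubtful patches by AFM for steps near 20 nm. Report angles only from doses below the first damage, away from coating edges.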